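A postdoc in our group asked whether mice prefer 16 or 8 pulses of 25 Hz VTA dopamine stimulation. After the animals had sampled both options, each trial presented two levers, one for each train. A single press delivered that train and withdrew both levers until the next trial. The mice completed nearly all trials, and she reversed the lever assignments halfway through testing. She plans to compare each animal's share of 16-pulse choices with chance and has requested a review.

A hasty comparison of press rates can call unequal trains equal. That happens when a lever re-arms immediately and both trains drive mice to their maximum speed. The remedy there is to pilot a wait near 1 s after train offset, or a moderate ratio, checking locally because outcomes differ among labs.

Here, each trial allows one press, and the measure is which lever receives it. A mouse can favor either train however quickly it moves, so a speed ceiling cannot flatten the result. Her analysis should go ahead without a schedule change.

For each mouse, she should divide 16-pulse choices by completed choices once behavior has settled under each lever assignment. She should average the two proportions to balance side bias, then test these values against 0.5 with the mouse as the unit, reporting a confidence interval. Plotting the assignments separately will show whether preference followed the train after reversal. A share reliably above one half supports a preference for the longer train under her conditions.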